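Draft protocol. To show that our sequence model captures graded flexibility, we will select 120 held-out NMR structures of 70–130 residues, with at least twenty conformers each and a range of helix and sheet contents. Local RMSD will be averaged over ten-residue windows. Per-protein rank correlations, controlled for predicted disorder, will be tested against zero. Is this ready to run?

Comments. Zero is the comparator here, although the observations fall into obvious categories. Where categories differ in their typical outcome, merely naming them beats zero. Ordered loops usually vary more than helices and strands, so a loop detector would survive your disorder control and be reported as capturing graded flexibility. The deciding test must be against a secondary structure ranking, a bar that established predictors can miss. Amend the protocol as follows.

1. Predict secondary structure from sequence, and score helix 1, strand 2 and coil 3.
2. Compute each protein's Spearman correlation for this rule and your model, averaging tied ranks.
3. Score CABSflex identically as an upper reference, expecting roughly 0.7.
4. Subtract the rule's correlation from the model's for each protein, and require a positive median difference with a significant Wilcoxon signed-rank test.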